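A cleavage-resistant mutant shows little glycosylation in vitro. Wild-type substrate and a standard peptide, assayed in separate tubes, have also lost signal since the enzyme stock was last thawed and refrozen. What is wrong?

The enzyme has most likely lost activity through freezing and thawing. Both controls dropped in separate tubes, so the mutant cannot be inhibiting them, and its own low signal is uninterpretable for now.

Use the standard peptide to check these in order:

1. Compare the suspect enzyme with an untouched aliquot or fresh prep at equal concentration. If fresh enzyme restores the signal, retire the old stock. Protein loss after a hard spin would support aggregation, although soluble enzyme can also be inactive.
2. If fresh enzyme is also weak, replace the UDP-GlcNAc and make new buffer with about 1 mM fresh DTT. Degraded donor can contain UDP, a potent OGT inhibitor.
3. If neither helps, test detection with a previously glycosylated sample, and replace the detection reagents if that is faint too.

Snap-freeze new enzyme in single-use aliquots with about 10% glycerol, store it at −80 °C, and keep it on ice once thawed.

When the controls recover, run mutant and wild type side by side over a short time course. If the mutant is still low, the difference is probably real. Mixing it with the standard peptide will then help distinguish a poor substrate from one that ties up the enzyme, which would suppress the peptide's labeling more than wild type does. If yours is an HCF-1 repeat with the cleavage-site glutamate replaced, it binds OGT more tightly and may trap it. In that case, block cleavage by disrupting docking instead (repeat threonines 17, 19, 21 and 22 to alanine, keeping the glutamate), and confirm by deleting the repeat.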